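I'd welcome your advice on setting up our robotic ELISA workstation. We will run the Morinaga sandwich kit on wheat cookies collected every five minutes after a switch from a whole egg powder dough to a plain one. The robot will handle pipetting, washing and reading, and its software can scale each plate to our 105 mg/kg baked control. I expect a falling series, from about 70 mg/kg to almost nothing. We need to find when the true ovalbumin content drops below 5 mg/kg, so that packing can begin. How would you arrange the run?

Turn off the plate-wide scaling, and give the robot references baked near 5 mg/kg. Your series passes through concentrations at which the kit recovers very different shares of the ovalbumin. Expect about four fifths in the earliest cookies and only a third or slightly more in the tail. Automated pipetting improves repeatability but leaves that difference in place. Scaling to your control would show the tail at about half its real height, so you would begin packing too early.

1. Collect the cookies in time order, and quarantine the output by interval.

2. Make references from the plain recipe, with whole egg powder mixed into the dough and the same oven profile. Aim for 2.5, 5, 10 and 20 mg/kg, and include a blank. Diluting the powder into a flour premix is one workable way to dose them.

3. Enter each reference's value as milligrams of ovalbumin added per kilogram of cookies after baking.

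4. Extract the references with the timed samples, in replicate, and reserve wells for them on every plate. Keep the kit's own standards, and export the uncorrected readings.

5. Reject any interval whose raw reading already exceeds 5 mg/kg. Those need no further calibration. The control's factor remains suitable for describing the earliest samples that are close to it in concentration.

6. For the tail, start by programming interpolation between adjacent references. With sample reading y, reference readings y1 and y2, and known contents c1 and c2, use c1 + (y − y1)(c2 − c1)/(y2 − y1). Load an independently prepared 5 mg/kg batch as an unknown to check the accuracy. Have the software flag readings below the lowest dosed level without extrapolating.

7. Plot the raw readings against time, and draw a line at the 5 mg/kg reference's reading minus the measurement uncertainty.

Pack from the first time point at which that sample and all later ones lie below the line, and divert everything made before it.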